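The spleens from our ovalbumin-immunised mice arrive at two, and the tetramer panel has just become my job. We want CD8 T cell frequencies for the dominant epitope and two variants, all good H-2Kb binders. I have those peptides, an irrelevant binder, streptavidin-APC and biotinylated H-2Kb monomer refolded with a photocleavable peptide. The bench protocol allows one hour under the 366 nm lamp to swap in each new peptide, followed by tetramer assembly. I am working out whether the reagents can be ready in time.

A snap judgement that one hour is too short for any mouse class I molecule would cost us fresh spleens for no benefit. The slow loading I am remembering belongs to empty H-2Dd held by TAPBPR. There the chaperone weakens peptide binding, lingers after an hour and cannot be washed off, so the cure is overnight loading followed by a gel.

My monomer holds a photocleavable peptide, and no chaperone enters the process at any stage. Light cuts the placeholder, its fragments leave, and the new peptide takes the groove. An hour is normal for that reaction, so I will follow the bench protocol.

1. I will thaw the monomer on ice, shielded from light, and set up four wells of a polypropylene plate. Each gets monomer at 100 µg/mL in PBS and one of the four peptides at 200 µM.
2. I will keep the plate cold and illuminate it at 366 nm for one hour. The replacement peptides must be present before the lamp goes on, because empty molecules are unstable.
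3. I will spin down any aggregates and move the supernatants into clean tubes.
4. I will add streptavidin-APC in several small portions, on ice and in the dark, aiming for one streptavidin per four monomers.
5. I will block any remaining sites with free biotin and spin the reagents once more before use.
6. I will try a few dilutions on spare splenocytes, then stain the samples with each tetramer separately, together with a viability dye and our usual CD8 antibody.
7. I will count tetramer-positive events among live CD8 singlets, using the irrelevant-peptide reagent to judge background.

If I start at nine, the tetramers will be in the fridge by lunchtime, and the spleens can be stained as soon as they are processed.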